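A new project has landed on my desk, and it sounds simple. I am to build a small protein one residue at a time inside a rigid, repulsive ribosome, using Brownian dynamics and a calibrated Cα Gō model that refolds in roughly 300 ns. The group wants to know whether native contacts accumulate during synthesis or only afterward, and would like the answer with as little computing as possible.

The obvious saving is to add residues very quickly, but that would bias my answer. Chains rushed through synthesis in a tunnel show too many native contacts, so around 10 ns per residue I could see apparent early folding in a protein that really waits for release.

For a model of this size and refolding time, the default is 100 ns per residue. Anything faster would need its mean contact profile checked against about five runs at a tenfold longer interval, which eats into the saving. I will budget for 100 ns.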